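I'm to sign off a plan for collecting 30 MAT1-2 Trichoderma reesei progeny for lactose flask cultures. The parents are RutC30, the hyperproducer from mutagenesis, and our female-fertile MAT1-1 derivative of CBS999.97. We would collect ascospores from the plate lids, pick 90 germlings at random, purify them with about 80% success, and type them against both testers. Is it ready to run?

Ninety picks give 72 isolates, and half of that is 36, which looks comfortable. But "half" describes what meiosis produces, and I'm applying it after germination and purification have had their turn. If losses at those stages depend on genotype, the remaining pool is already lopsided. Picking at random just reproduces its proportions faithfully. A parent that has been through heavy mutagenesis makes such losses a real possibility.

Here that parent is RutC30. I couldn't have deduced which type would suffer, but for this pair it's MAT1-2, at a little over a quarter of viable progeny. Its rearranged chromosomes may be killing spores, although nobody has established that. So 72 isolates would give me about 19, and I'd discover the shortage only after weeks of purifying and typing. The reported MAT1-2 bias among high producers doesn't help, because it means only that the type is less rare there.

The plan isn't ready. It must use the whole-population frequency for this cross, 0.27. For 95% assurance of 30, I need 142 viable isolates, which means 178 germlings. The frequency rests on limited evidence, so I'll budget at 0.22, giving 176 isolates from 220 germlings. We'll pick every germling on each plate used, then check our own fraction and its binomial interval against the planning value.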